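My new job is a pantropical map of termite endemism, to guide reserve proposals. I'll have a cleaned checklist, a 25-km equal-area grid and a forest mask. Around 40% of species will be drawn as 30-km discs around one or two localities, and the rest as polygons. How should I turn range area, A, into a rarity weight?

These areas carry two messages, how restricted something is and how little we know of it. Any index built on such a mixture promotes cases with plenty of the irrelevant ingredient. Listeners do something comparable when they call a falling tone "rising" because it is high overall.

Here, scant records would inflate 1/A, and I could end up proposing reserves around collectors' camps. That artifact occurs in ant maps. For termites I only suspect it, so I'll compare the undamped peaks with record density.

Damping has to extend far past disc size to help. I'll start at 1/(A + 60,000 km²), adding about twenty discs. Since that figure is borrowed from ants, I'll scan widely from zero to 120,000, and keep the smallest constant that fades lone specks without losing small, well-attested centers.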